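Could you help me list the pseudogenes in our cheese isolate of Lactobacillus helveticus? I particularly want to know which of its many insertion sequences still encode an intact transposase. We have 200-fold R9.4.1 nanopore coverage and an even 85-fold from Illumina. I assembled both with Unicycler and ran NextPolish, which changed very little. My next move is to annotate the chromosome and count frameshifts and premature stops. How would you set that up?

Your transposases are repeats, where short-read polishing probably leaves errors that mimic pseudogenes. Before annotating, return to the Unicycler assembly, run medaka once with your basecaller's model, and follow with four NextPolish rounds. Errors may jump into the thousands after medaka, but most are homopolymer indels that Illumina reads remove. You could finish with a handful instead of dozens. That gain is unconfirmed in your species, so annotate both final versions. Wherever a frameshift or stop differs, inspect both read sets before calling the gene broken.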